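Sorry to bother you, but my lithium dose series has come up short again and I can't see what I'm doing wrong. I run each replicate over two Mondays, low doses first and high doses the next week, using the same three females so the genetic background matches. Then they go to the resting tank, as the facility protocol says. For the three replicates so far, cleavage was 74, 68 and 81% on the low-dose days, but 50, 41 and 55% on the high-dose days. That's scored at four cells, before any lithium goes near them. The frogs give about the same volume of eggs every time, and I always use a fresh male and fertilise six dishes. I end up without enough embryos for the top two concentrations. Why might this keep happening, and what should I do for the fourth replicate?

The likeliest cause is that the females are being ovulated again after only a week. The ovary holds enough oocytes for a second full clutch, but those eggs may fertilise less well. You get about two-thirds of the first week's cleavage every time, before any lithium and despite fresh males, which fits well. The drop isn't a certainty with re-induction, so to confirm it, fertilise a rested female's eggs with the same sperm on a second Monday.

For the fourth replicate, I'd use three fully rested females and run every dose, plus untreated controls, on one day. Split each female's embryos across all the concentrations, which matches the background better too. Fertilise about twelve dishes, sort at four cells and allocate the top doses first, with extras for losses. Staggering fertilisations by 20 to 30 minutes keeps the treatment timing manageable.

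If that's too much for one day, keep your two Mondays but run the whole range on each, with fewer embryos per dose. On the second, fertilise about 1.5 times the eggs, so nine or ten dishes instead of six. Score cleavage early and fertilise more if needed, and add a female if you already use every egg. Should cleavage be poor in rested females too, check sperm motility and get the eggs fertilised promptly after squeezing.

Treat the existing high-dose results cautiously, since dose is confounded with egg quality, and compare them only with same-day controls if you have them. Two inductions a week apart is a workable schedule, provided your ethical approval covers it and the frogs then get about three months' rest.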